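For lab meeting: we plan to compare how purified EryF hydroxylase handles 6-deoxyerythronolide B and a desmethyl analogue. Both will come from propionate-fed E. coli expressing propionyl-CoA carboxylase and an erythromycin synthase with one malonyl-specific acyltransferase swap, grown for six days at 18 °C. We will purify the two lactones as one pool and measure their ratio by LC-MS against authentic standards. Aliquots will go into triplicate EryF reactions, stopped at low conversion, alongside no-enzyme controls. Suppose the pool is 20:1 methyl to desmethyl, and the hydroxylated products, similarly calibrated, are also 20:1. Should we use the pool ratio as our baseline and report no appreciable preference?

When two substrates compete for one enzyme, the ratio of their initial rates equals their concentration ratio multiplied by the ratio of their specificity constants, kcat/Km. This holds even at saturation, because both encounter the same free enzyme. A 20:1 product ratio divided by a 20:1 substrate ratio therefore gives a relative specificity of one.

The pool composition deserves a look, since a synthase with a malonyl-specific swap would be expected to favor the desmethyl lactone. An excess of the methyl compound raises questions about the swapped domain's selectivity and the extender supply in propionate-fed cells. However, any bias from biosynthesis, six days of culture or purification occurs before the pool is measured. EryF encounters the measured mixture, whatever its history.

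Unequal ionization could distort either ratio, but both substrates and products are calibrated against authentic standards. Hydroxylated material carried over or formed without EryF would appear in the no-enzyme controls. A copurifying inhibitor that reduces the available enzyme would slow both reactions together.

Depletion of the minor substrate is another possibility, since low overall conversion can conceal extensive consumption of a component making up under 5% of the pool. That would, however, enrich the products in the desmethyl compound. Matching ratios mean that the same small fraction of each substrate was hydroxylated. The uneven pool also leaves a preference easy to see, as a twofold difference would shift the products to 10:1 or 40:1, well beyond ordinary calibrated LC-MS scatter.

There is little risk that this design conceals a meaningful preference. The measured pool ratio is the correct baseline, and the result can be reported as no appreciable preference, meaning similar kcat/Km values within the precision of the triplicates.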